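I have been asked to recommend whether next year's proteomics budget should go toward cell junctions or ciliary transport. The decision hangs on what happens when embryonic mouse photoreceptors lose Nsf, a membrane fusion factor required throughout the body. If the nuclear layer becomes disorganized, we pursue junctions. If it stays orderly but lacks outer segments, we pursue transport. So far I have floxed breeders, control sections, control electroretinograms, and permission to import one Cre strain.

A conditional knockout section shows the consequences of deletion in every tissue where Cre has acted. The 12-kb promoter Crx-Cre acts in retinal pigment epithelium (RPE) and parts of the brain as well as photoreceptors. With an essential gene, it can produce whorls and systemic illness, which could send our budget toward junctions for the wrong reason. The 219-kb BAC-Crx-Cre has no detectable RPE activity and can leave layers and growth intact even when outer segments fail. Electroretinograms could be severely reduced either way, so the import is my crucial decision.

1. I will order the BAC line and get its construct confirmed in writing.
2. I will breed it to a tdTomato reporter, requiring red photoreceptors and unlabeled RPE. I will also inspect bipolar cells, since they express Crx.
3. I will mate Cre-positive flox/+ animals with flox/flox partners. If the loci are unlinked, a quarter of pups will be knockouts and a quarter Cre-negative flox/flox controls. Fertile knockouts bred to flox/flox would give half of each.
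4. I will stain sections for NSF, because inner retinal protein could hide its loss on a whole-retina blot.
5. On postnatal day 9, I will score layering and examine basal bodies, connecting cilia, and nascent discs by electron microscopy.
6. I will record electroretinograms around day 15 and section again around day 17. By four weeks, cell loss could make a flat trace uninterpretable.

Whorls, small pups, or misaligned teeth would make me investigate deletion beyond the neural retina before recommending junctions. Healthy heterozygotes would not clear the driver. If knockouts look normal, I will consider compensation.

This reasoning rests on one gene pair, and RPE deletion is only a plausible cause of whorls, since Cre timing or efficiency could contribute. My recommendation will therefore wait for our own reporter images and day 9 sections.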